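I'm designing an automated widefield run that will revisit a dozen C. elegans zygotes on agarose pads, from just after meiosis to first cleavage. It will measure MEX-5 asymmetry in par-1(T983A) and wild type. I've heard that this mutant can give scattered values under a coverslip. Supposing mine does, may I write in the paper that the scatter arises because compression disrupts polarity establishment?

Not from that run. Compressed par-1(T983A) zygotes can indeed give variable measurements, but disruption by pressure is only one contender. Your embryos would also leave the uterus early, sit in buffer and be illuminated repeatedly, and your design bundles all of those together. You could describe the scatter and list compression among its possible sources.

To say more, run both genotypes on pads and with spacers thicker than the embryos, starting some before pronuclear migration and some during it. Extract each embryo's frame at pronuclear meeting, since a fixed clock time mixes stages and the mutant gradient decays in mitosis. Compare means and variances. Excess scatter restricted to pads would support pressure, while excess in early starters on either mount would suggest handling or time outside the worm.

If starting early matters, see first whether late mounting steadies the values. Build your position list in brightfield right after coverslipping, admitting only embryos between migration and meeting. A pair of visible pronuclei is insufficient. For now, leave "because" out of that sentence and add the spacer groups.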